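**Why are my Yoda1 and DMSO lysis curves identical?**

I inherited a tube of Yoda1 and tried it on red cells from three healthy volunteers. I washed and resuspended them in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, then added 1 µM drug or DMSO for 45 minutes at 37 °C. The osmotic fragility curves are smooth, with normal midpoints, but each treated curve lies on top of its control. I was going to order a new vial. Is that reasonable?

**Best answer**

Yes, the stock is a sensible first suspect.

The thing to check before blaming it is what the cells were sitting in during treatment. In RPMI with Albumax, this dose takes around 6 hours to cause measurable dehydration, probably because calcium is low, so matching curves at 45 minutes would be expected even with good drug. Your incubation was in plain saline with 2 mM calcium. There the curve should move toward lower tonicity within half an hour, and you have already waited longer than that. An overnight time course is unnecessary.

Troubleshoot in the ordinary way. Recheck the dilution arithmetic and look for precipitate, since Yoda1 dissolves poorly in water. Make a fresh DMSO stock, then run old stock, new stock and vehicle side by side on one volunteer's cells, keeping your buffer and timing. Fit each curve and subtract the vehicle midpoint from the treated midpoint.

If only the new stock gives a negative difference, discard the old tube. If neither does, remake the buffer and the hypotonic series.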